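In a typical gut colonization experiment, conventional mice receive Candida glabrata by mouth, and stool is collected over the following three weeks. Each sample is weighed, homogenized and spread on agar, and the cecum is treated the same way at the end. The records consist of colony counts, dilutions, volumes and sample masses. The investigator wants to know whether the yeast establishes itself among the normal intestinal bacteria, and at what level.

Yeast burden reflects growth against competitors minus loss from the gut. Antibiotics raise it by disturbing those competitors, so this question calls for plain water.

Suppose the burden is B CFU/g. Homogenizing m grams in volume V, diluting D-fold and plating volume v gives an expected count of N = Bmv/(VD). Therefore B = NDV/(vm).

For 0.05 g in 1 mL, with 0.1 mL plated undiluted, one colony represents 200 CFU/g. Untreated cecal carriage of roughly 10³ CFU/g yields only five colonies. Routine dilution would miss it, and demanding 10⁵ CFU/g would reject it. Less buffer or more plates improves sensitivity.

The equation cannot say whether B stays above zero. Evidence for three-week carriage comes from a single facility. Elsewhere, the yeast can disappear within days at similar doses, or mostly by two weeks at a twentieth of the dose, and the disagreement is unexplained.

Therefore, pilot one 10⁸-cell gavage across several cages of untreated, chow-fed female C57BL/6J mice. Because early counts may be passing inoculum, require a later plateau, most mice positive on day 21, and negative, separately housed saline controls.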